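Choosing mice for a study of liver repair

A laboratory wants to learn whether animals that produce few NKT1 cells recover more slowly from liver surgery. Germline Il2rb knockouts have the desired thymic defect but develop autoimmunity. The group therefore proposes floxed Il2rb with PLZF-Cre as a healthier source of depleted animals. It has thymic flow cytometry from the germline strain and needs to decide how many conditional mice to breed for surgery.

Most people would first put the germline depletion into a power calculation. Yet this cross should yield roughly normal thymic NKT1 numbers, because deletion comes late, spares some cells and leaves receptor behind. A larger cohort cannot supply the missing depletion.

Validate any candidate model before breeding for surgery. Determine the deleted fraction at stages 0 through 3, then divide background-subtracted CD122 intensity in deleted cells by that in stage-matched controls. Expect depletion only where most cells lose CD122 before needing it. CD4-Cre acts earlier, but requires the same validation and also affects regulatory T cells.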